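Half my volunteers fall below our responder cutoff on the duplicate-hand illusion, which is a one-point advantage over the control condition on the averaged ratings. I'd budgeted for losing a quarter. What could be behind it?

My best guess is that your cutoff is stricter than your budget assumed. Roughly a quarter to a third of people miss the classic rubber hand illusion, but ownership can be weaker with the real hand visible, and requiring a one-point difference also loses people who rate both conditions highly.

Plot each person's illusion score against their control score, then look at the individual items.

- If many just miss, your average may be diluted. Items about losing the real hand are usually rated low in this illusion, so score ownership and double touch separately.
- If both scores are low, suspect the induction. Put the hands parallel, about 10 to 15 cm apart, cover the wrist gap, and give one to two minutes of closely matched strokes. Check for differences between experimenters.
- If both are high, the control may be too convincing or the questions leading. Make asynchronous strokes clearly alternate, at least 500 ms apart, and say that feeling nothing is fine.
- If your control is a wrong-sided hand, double touch can stay high while ownership drops, so averaging them shrinks the difference. This isn't firmly established, so check your items for that pattern, and base future cutoffs for this control on ownership alone.

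Try any changes on six to eight new volunteers. If the rate stays near half, screen twice the number you need and use separate trials for the main measurement. Keep your original cutoff for the existing data, label any rescoring exploratory, and report the whole sample too, since selecting on the difference inflates it.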